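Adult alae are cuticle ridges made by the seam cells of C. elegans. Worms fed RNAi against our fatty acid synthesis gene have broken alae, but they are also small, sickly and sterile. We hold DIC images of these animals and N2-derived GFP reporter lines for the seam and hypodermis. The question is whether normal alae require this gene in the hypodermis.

Most people would begin by crossing into an RNAi transport mutant, expecting any hypodermal knockdown to reach the seam. Hold off, because a hypodermal hairpin can spare the seam with transport intact.

1. Select dpy-7syn1 and keep the N2 background. The unmodified promoter has slight activity in dividing seam cells, which could confuse the result.
2. Behind it, clone an outron, a few hundred base pairs of sense exon, an intron, the antisense copy and the p10 3′UTR. Make a matching GFP hairpin to reveal where silencing occurs.
3. Introduce the GFP version into both reporter lines, marking carriers in red. This check matters because sparing is thinly documented and other labs' experience is mixed.
4. Image at each tissue's non-carrier exposure to keep signals comparable. Record absent, reduced or unchanged for every worm, expecting unchanged seam.
5. Use sid-1 only if seam fluorescence drops. Its return indicates spread, and its continued loss suggests leakage.
6. Compare alae in gene-hairpin carriers and non-carriers. Breaks in otherwise healthy carriers support a hypodermal requirement.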